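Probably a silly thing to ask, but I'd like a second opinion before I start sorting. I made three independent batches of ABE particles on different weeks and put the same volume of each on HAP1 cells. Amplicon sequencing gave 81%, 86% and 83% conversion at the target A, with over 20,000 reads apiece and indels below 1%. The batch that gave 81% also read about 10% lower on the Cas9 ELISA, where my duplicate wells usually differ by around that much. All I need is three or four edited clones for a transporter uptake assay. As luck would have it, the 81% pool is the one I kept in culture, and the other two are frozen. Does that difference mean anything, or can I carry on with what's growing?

Carry on with what's growing. A spread of 81 to 86% is very good agreement between independent batches, and the ELISA difference is within your duplicate noise. Either way, about four in five haploid clones should carry the edit, so thawing another pool gains you nothing.

Sort single cells into two 96-well plates to allow for poor outgrowth, and genotype about a dozen colonies after 10 to 14 days. Pick those with a clean target edit and no bystander changes. HAP1 cells drift toward diploidy, which changes cell size and can affect uptake, so compare clones of matching ploidy. Keep two or three unedited clones from the same sort as well, screening a few extra if needed, because they make your best assay controls.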